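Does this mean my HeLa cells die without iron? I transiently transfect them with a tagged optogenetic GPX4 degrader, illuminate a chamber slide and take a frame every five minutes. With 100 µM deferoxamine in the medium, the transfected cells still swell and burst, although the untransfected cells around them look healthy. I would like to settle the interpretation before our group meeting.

You cannot conclude that yet. Deferoxamine barely penetrates membranes, so it can halt spread yet fail to protect rapidly triggered cells, even with hours of preloading. Repeat with 100 µM 2,2′-bipyridyl, which reaches intracellular iron, alongside 0.1% DMSO. Add it roughly 30–60 minutes before light and leave it on. Identify transfected cells beforehand and count their deaths separately. Their rescue supports an iron requirement, especially if pretreatment with 3–5 µM ferrostatin-1 also protects them. Experience differs between labs, so keep a deferoxamine chamber to check the contrast yourself.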